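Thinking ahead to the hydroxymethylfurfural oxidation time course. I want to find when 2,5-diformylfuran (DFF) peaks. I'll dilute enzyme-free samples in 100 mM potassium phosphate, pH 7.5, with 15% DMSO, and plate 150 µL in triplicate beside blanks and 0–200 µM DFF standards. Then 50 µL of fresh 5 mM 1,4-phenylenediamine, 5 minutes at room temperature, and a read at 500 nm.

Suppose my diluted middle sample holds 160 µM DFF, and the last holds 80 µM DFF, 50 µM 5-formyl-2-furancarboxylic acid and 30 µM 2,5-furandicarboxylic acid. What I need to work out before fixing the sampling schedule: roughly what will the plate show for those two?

I'll start with what makes the colour. DFF has two aldehydes and phenylenediamine has two amines, so they can condense into extended conjugated imines that absorb in the visible. After mixing, the wells contain 1.25 mM diamine and either 120 or 60 µM DFF. The standards undergo the same dilution, so I can compare the original concentrations directly.

Could the later oxidation products add colour? Furandicarboxylic acid has no aldehyde, and its carboxylates will not condense with the amine under these conditions. The same goes for any hydroxymethylfurancarboxylic acid. Formylfurancarboxylic acid can form an imine, but its single aldehyde stops it at a shorter chromophore, which I would expect to absorb mainly in the ultraviolet or violet. To make the last sample look like the middle one, 50 µM would have to imitate 80 µM DFF, requiring 1.6 times DFF's response at 500 nm. That seems very unlikely. Even a tenth of DFF's response would add only 5 µM to the reading.

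Could it mask DFF by consuming reagent instead? It is present at 37.5 µM in the well, so it could tie up at most 3% of the diamine molecules. With so much free amine available, capping of the coloured products should also be minor. Nor can these small amounts of acid appreciably shift the pH of the phosphate buffer.

I therefore expect the middle sample to match the 160 µM standard and the last to read close to 80 µM, with roughly half the blank-corrected absorbance over a linear standard curve. The plate should show the real decline in DFF, so I would keep the assay as planned and place the closest time points around the middle sample.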